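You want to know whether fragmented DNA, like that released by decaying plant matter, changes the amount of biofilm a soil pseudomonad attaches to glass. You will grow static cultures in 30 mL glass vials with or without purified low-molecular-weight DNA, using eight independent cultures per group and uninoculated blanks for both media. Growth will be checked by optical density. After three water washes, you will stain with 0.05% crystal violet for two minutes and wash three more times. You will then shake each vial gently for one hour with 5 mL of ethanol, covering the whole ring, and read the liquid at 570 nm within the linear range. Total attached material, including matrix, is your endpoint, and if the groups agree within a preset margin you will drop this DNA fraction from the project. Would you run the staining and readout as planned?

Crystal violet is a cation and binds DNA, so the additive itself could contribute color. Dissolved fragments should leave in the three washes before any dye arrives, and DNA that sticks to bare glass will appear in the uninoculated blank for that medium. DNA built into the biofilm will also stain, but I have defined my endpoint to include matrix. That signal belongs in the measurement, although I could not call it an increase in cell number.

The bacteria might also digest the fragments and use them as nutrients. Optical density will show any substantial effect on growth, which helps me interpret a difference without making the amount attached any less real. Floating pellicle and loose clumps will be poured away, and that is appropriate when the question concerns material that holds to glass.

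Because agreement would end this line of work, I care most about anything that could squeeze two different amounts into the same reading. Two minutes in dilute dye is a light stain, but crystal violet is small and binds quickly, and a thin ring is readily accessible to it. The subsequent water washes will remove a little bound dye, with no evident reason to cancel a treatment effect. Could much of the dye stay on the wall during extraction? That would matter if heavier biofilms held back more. It would also matter if a different matrix held dye more tightly, and I am adding a substance that may change the matrix. Ethanol dissolves free crystal violet well, but that does not show that it releases the same share from both films. Any excess left on the treated glass would never reach the cuvette, and eight cultures could agree closely while hiding an increase. The blanks have no biofilm, so they cannot test this.

Reasoning only shows that the risk is open. Limited experimental evidence suggests that pseudomonad films grown with fragmented DNA can stay stained after an hour in ethanol, and that acetic acid releases more dye, though the cause is uncertain.

I will therefore add a second elution. After reading the ethanol, I will drain every vial, including controls and blanks, add 5 mL of 10% acetic acid for one hour, and read that at 570 nm. Standards in each solvent will let me convert both readings to dye mass and add them. I will drop this DNA fraction only if the confidence interval for the difference in totals lies within my margin.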